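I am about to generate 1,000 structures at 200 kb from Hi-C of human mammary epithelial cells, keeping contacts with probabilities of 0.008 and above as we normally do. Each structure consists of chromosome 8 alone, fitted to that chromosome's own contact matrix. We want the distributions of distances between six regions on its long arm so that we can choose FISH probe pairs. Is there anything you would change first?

Your normal settings are a reasonable way to proceed. A cutoff of 0.008 causes trouble when a whole-genome population is used to locate regions within the nucleus. There, huge numbers of rare contacts between chromosomes jointly set radial positions, and a model with your size and resolution needs them down to about 0.002. Your structures contain a single chromosome, and you are measuring distances along it. There are no interchromosomal restraints for a lower threshold to recover.

Keep 0.008 and introduce the contacts from most to least probable. Within each stage, alternate assigning contacts to structures with optimizing the coordinates until the fit converges. Confirm that the population reproduces the chromosome 8 map, and repeat the build with new random seeds.

For each of the 15 pairs of regions, calculate the distance in every structure and report the median and spread. Favor probe pairs whose predictions agree between runs and whose separations your microscope can measure. The FISH results will then provide an independent test of the folding.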